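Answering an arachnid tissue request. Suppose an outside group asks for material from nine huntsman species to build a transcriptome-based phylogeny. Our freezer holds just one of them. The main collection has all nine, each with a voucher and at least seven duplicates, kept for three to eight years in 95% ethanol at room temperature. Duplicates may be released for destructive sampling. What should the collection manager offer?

Replying that only one species is usable could cost the requester eight branches of the tree. Huntsmen stored like ours can yield RNA, and extracts that clear screening supply a few thousand shared single-copy orthologs, enough for a well-supported phylogeny. Drying by ethanol might protect the RNA, or screening, amplification and homology searches might compensate for uneven survival.

1. Retain every voucher, since the procedure destroys the spider.
2. Send one frozen animal and a few ethanol duplicates of that species, spanning the storage ages, to isolate the effect of storage.
3. Ask the group to blot each, grind it over liquid nitrogen and extract with 900 µl of TRIzol plus 8 µl of glycogen.
4. Request full capillary electrophoresis traces, because a natural 28S rRNA break can make scores misleading. The number passing tells us how many spares to send.
5. Have them sequence amplified cDNA from good extracts and compare complete conserved (BUSCO) genes and ortholog counts at equal depth, which keeps the test fair.

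Offer this trial shipment now, and release the other eight species if the duplicates perform nearly as well as the frozen animal.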